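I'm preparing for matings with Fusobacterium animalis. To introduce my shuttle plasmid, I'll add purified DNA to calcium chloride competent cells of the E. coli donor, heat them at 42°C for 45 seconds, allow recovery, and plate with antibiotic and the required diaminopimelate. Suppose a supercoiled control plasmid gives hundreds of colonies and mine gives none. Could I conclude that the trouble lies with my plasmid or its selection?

Relying on heat raises the question of whether it suits the organism, because a stress that aids DNA entry in one species may be useless in another. In F. animalis matings, 15 minutes at 42°C offers no clear gain, while 12% ethanol for 15 minutes, then a wash, gives about fourfold on single-strain evidence. Empty plates there can merely reflect rare transfer.

Your heated cells, though, are calcium chloride competent E. coli, exactly the setting in which a brief shock is established to work. The control would confirm that they took up DNA.

So yes, you could. Keep the heat shock as written, and if that result comes, check your DNA's concentration, integrity, replication origin and marker.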